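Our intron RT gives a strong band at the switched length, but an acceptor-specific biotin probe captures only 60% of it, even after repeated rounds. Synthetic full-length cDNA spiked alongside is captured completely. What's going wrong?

My best bet is that the band is a mixture, and about 40% lacks the acceptor sequence. Complete spike recovery and a plateau after repeated rounds argue against limiting probe or beads. I'd consider these causes, in order:

1. The RT has switched onto another donor or primer molecule, giving a product of similar length. It can enter a donor at its end or internally, even with a 3′ block, so a donor longer than the acceptor can still give this size. Free primer may also initiate directly at the donor's end. Purify the starter duplex and use a five- to tenfold excess of acceptor.

2. The cDNA has folded back and copied itself. This can give a comigrating hairpin with no acceptor sequence, or hide the probe site if it happens after switching. Shorten the reaction and try higher salt, around 450 mM NaCl.

3. Genuine product is still paired with acceptor RNA, which blocks the probe. Your synthetic spike wouldn't reveal this if it went in single-stranded. Heat in 0.2 M NaOH at 95 °C for 3 minutes and neutralize before capture. If you already hydrolyze the RNA or capture from a denaturing gel eluate, this is unlikely.

The quickest test is to run a no-acceptor reaction beside the usual one and a third with an acceptor 15 to 20 nt longer at its 5′ end. Treat all three with alkali and use a hot urea gel. Genuine product will shift with the longer acceptor, while anything left at the original position is a side product. Don't simply subtract the no-acceptor signal, because acceptor competes with those side reactions.

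If the whole band shifts, repeat the capture after alkali treatment, and try a probe against another part of the acceptor in case the copies are truncated or altered at the junction. To confirm what the band contains, gel-purify and sequence it and the uncaptured material, using amplification that doesn't require acceptor sequence. Credit as acceptor switching only the share of the band in which a completed donor copy continues into acceptor.

Until then, report the captured fraction as your working estimate of switching, since band intensity alone could overstate it about 1.7-fold.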